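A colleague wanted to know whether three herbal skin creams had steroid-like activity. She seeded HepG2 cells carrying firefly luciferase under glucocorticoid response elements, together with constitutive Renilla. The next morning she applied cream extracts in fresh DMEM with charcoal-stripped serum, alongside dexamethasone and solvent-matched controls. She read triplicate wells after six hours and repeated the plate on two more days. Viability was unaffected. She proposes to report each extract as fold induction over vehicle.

Her analysis can go ahead as proposed.

A brief exposure of HepG2 cells in fresh DMEM deserves a second look when the readout is aryl hydrocarbon receptor (AhR) activity. The medium can stimulate that receptor even after storage in the dark, possibly through tryptophan products, leaving control wells up to a few hundred times brighter than they would be in saline. Fetal bovine serum removes an inconsistent share of that signal. Short AhR assays are therefore better run in phosphate-buffered saline or pure adult human serum, bearing in mind that the two can put agonists in opposite orders.

Her luciferase, however, is driven by glucocorticoid response elements. It does not report AhR activation, so that source of background gives her no reason to replace the medium. Stripped serum is the usual precaution against the steroids that could affect her baseline.

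She should divide firefly by Renilla for each well, then divide by the mean vehicle ratio on the same plate. After confirming that dexamethasone responded, she can report the average and spread across days.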